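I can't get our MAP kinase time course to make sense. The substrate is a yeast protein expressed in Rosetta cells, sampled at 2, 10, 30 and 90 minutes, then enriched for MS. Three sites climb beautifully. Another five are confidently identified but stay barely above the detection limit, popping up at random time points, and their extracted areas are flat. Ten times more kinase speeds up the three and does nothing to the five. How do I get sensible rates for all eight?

You probably have three rates to measure. The other five don't respond to time or to ten times more kinase, so they are most likely background that your kinase isn't producing. Substrate made in E. coli can give confident phosphosites with no kinase added, perhaps from phosphorylation in the host or a contaminating kinase, and enrichment makes these traces visible. Their random appearance is what you'd expect when data-dependent acquisition only occasionally picks a weak precursor, so trust the flat areas.

Not every preparation has this background, so check yours. Incubate the same substrate batch with ATP for 90 minutes, with and without kinase, at least in triplicate, since a single control easily misses an intermittent site. Put these through the same digestion and enrichment, alongside untreated substrate and a no-ATP control. Run the controls first, after a blank. Extract all eight peak areas in every run, even where the peptide wasn't identified, and normalise to a standard such as β-casein added before digestion. Credit the kinase only with sites that rise reproducibly above the controls.

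If the five are equally abundant in untreated substrate, they came with the protein. If they appear in blanks, you have carryover, and need more washing and a randomised injection order. To remove existing phosphate, treat the substrate with lambda phosphatase and repurify it before adding kinase.

The less likely possibility is that they are fully phosphorylated by two minutes but give poorly detected peptides. In that case they will be absent from all the controls, and their unmodified counterparts will be depleted in an unenriched digest. Only then would I chase their rates, using much less kinase and samples from 15 seconds onwards. Check their localisation too, since MAP kinase sites are usually followed by proline.

For the three responsive sites, repeat in triplicate at 0, 1, 2, 5, 10, 20, 45 and 90 minutes, quenching in excess EDTA and denaturant. Use targeted PRM for all eight, ideally with heavy phosphopeptides added before enrichment. Raw areas aren't comparable between different peptides, so convert them to occupancy using those standards and the measured amount of substrate. Fit initial slopes, or single exponentials where the curves plateau, and confirm that the rates scale with kinase concentration.

If the controls confirm background, report the five as detected with no measurable kinase-dependent increase, with the control results beside each. Fitting them would only assign rates to noise.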